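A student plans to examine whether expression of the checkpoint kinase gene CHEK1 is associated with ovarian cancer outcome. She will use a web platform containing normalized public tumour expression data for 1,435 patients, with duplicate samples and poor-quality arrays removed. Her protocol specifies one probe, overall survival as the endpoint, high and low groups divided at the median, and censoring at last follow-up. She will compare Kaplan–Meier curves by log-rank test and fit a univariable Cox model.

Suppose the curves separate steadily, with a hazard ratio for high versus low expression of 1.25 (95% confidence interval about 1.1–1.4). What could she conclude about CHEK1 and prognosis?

If this result proved misleading despite clean arrays, one suspect would be the dividing line. Trying many thresholds and keeping the best can manufacture significance, but the probe, endpoint and median split were specified beforehand. A fixed split does not inflate the false-positive rate and usually weakens a graded association. With about 717 patients per group, moving the line modestly would leave most assignments, and probably the result, unchanged.

What array quality checks cannot reveal is who falls into each group. CHEK1 tracks proliferation, so high expressers may include more high-grade or advanced tumours, or more patients from a contributing cohort with poorer survival. Such imbalances could plausibly account for a hazard ratio of 1.25. They would chiefly undermine a claim of independent prognostic value, which requires clinical adjustment and stratification by dataset, whereas her question concerns association.

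She can conclude that above-median CHEK1 expression is associated with modestly worse overall survival in this pooled population, with about a 25% higher hazard of death (95% confidence interval roughly 10–40% higher). The association is unadjusted and does not establish that CHEK1 drives progression or adds information beyond stage, grade and histology.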